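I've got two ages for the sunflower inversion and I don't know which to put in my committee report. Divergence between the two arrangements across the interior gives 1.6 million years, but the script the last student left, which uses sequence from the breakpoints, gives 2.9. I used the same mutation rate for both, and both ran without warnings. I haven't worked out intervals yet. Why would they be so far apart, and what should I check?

The breakpoint age is probably closer. Gene conversion and double crossovers move sequence between arrangements in the interior, eroding divergence, while the breakpoints are largely protected. Before reporting it, I'd check these in order:

1. Plot divergence between arrangements (dXY) in 50 to 100 kb windows. High ends with a sagging middle support exchange, in which case use roughly the outer 100 kb at each end.
2. Run the script on an interior region to see whether it reproduces your number. Your ratio is suspiciously near two, so confirm that both use T = d/(2μ), count all callable sites and treat ancestral diversity alike. Subtracting that diversity matters in sunflower, and diversity in the standard arrangement is a reasonable proxy.
3. Inspect the breakpoint alignments, since misaligned repeats inflate divergence. Mask repeats, drop sites with abnormal depth and compare similar site classes. If the script compares duplicated copies at the two ends, it may be dating an older duplication, such as a tandem pair that the inversion later split. In that case, treat 2.9 as a rough maximum and redo it between arrangements with nearby single-copy sequence.

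Then bootstrap over blocks of sequence for intervals, as a short breakpoint region may be noisy enough to cover both ages.

If the checks hold, report about 2.9 million years, with 1.6 as a likely underestimate. If the report is due first, give both as provisional, labelled by method.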